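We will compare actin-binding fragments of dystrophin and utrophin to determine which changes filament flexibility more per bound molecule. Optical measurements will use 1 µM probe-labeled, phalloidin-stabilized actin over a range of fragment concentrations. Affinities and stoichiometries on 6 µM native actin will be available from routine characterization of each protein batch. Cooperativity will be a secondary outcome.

Both outcomes will be based on occupancy measured under the optical assay's conditions. Each fragment will be cosedimented with 1 µM actin in 200 µl, with the same probe, phalloidin, buffer and temperature, over the complete concentration range. Occupancy will be defined as moles of bound fragment per mole of pelleted actin. Responses will be compared at equal occupancy, and cooperativity will be fitted on the same axis.

We will not assume that the routine constants apply. Such extrapolation overstates the binding of one cardiac myosin-binding protein C fragment about twofold, without a known cause, while holding for a longer relative over its effective range. It is not known whether our proteins are affected, so each will be checked. A similar error would halve the primary outcome and, at low occupancy, roughly halve the secondary one.

Predicted and measured binding curves will be displayed together, and preliminary estimates will be recalculated where they diverge. No fixed correction will be applied. Extrapolated values will be accepted only for fragments and ranges that show agreement.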